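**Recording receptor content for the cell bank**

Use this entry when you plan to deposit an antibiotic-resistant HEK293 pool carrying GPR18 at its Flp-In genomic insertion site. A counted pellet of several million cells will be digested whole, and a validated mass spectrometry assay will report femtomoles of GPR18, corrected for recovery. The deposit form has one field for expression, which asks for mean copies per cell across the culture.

A hurried note saying that every cell carries this amount would be false, because GPR18 in HEK293 Flp-In pools runs from undetectable to abundant. The form requests only the mean, however, so the ordinary calculation is right.

1. Multiply the femtomoles in the whole pellet by 6.02 × 10⁸, because that converts them to molecules.
2. Divide by the full cell count, because all cells belong in a culture's mean, whatever they express.
3. Enter the answer as the culture mean and submit the form.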